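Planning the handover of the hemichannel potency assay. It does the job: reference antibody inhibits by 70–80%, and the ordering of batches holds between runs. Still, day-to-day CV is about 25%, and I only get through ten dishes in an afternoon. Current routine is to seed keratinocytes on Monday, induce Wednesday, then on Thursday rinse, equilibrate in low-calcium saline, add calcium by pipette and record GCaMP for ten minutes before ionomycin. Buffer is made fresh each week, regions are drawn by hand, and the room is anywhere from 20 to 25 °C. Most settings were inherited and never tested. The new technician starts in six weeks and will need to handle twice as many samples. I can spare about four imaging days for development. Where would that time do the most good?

I'd spend the time on shortening the recording and fixing temperature, timing and starting calcium. The assay already works, so leave the seeding and induction schedule alone.

Before using any imaging days, reanalyse your existing traces truncated at three, five and seven minutes. In keratinocytes, much of the signal can come from a broad wave peaking two to three minutes after add-back, so keep most of that. If the reference inhibition, CV and batch ranking hold at five, that could provide most of your extra throughput. Use the same files to test automated segmentation or a whole-field cell mask against your hand-drawn regions. Also see whether expressing results relative to the same-day reference reduces the CV, as that may be the cheapest improvement.

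Then I'd use the four days like this:

1. Test temperature and equilibration. Compare 20 and 25 °C at your usual low-calcium time and twice that, with uninhibited and reference dishes in each condition. This shows what needs tight control. Then choose a temperature you can hold within a degree, including the buffers.
2. Try the faster routine. Stagger equilibration so the next dish is ready as one finishes, and add an equal volume of double-strength calcium solution for consistent mixing. If ionomycin normalisation doesn't improve precision in the old data, keep it for controls only. Also compare your starting calcium with 60 µM, and specify whichever better separates uninhibited from reference dishes. Going lower opens more channels, but around 20 µM the wave can disappear and take much of your sensitivity with it. The threshold may differ in your line.
3. Run a full twenty-dish session using the final protocol and previously tested batches. Put controls at the beginning, middle and end to expose drift, and include a reference dose near half-maximal inhibition, which is more sensitive to potency changes.
4. Have the technician repeat that session from the written protocol, with samples blinded. Agree on the pass criteria first, such as reference inhibition of 65–85%, preserved ranking and the usual wave in uninhibited controls.

If throughput still falls short, try eight-well chambered coverslips to cut dish changes. A plate reader with injectors is better for much larger numbers, but needs its own validation. Before handover, reserve one serum lot, bank matched cells and freeze single-use reference aliquots.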